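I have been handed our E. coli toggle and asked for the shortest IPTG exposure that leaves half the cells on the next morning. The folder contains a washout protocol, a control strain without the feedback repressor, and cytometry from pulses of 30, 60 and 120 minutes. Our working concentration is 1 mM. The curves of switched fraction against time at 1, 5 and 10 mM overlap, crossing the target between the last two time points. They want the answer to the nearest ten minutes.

A hasty minimum from one dose could be several times too long if more inducer would flip the cells faster. Could that happen here? The curves already overlap across a tenfold range, so switching speed has plateaued, and I have no reason to vary concentration again. I will stay at 1 mM and test 60 to 120 minutes in ten-minute steps. After two washes and overnight growth, I will confirm that the control is off and report the shortest passing duration with its dose, switched fraction and time since washout.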